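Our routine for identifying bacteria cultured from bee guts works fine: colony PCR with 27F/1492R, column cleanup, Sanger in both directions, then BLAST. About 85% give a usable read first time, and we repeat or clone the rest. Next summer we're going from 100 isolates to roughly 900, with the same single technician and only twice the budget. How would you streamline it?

I'd keep the colony PCR and switch to pooled, barcoded nanopore sequencing. You'll have just over a fifth of the money per isolate, so even one Sanger read each is probably too expensive.

- Work in 96-well plates throughout, making glycerol stocks and boiled lysates together. Include a blank and a known strain on each plate.
- Use barcoded 27F/1492R. Thirty forward and 32 reverse tags identify 960 wells.
- Run 15 to 20 µL reactions, check a row per plate on a gel, then pool equal volumes and bead clean once per pool.
- Outsource the library and run, specifying ligation preparation so the tags stay attached. One MinION flow cell is ample for 50 to 100 reads per isolate.
- Script the demultiplexing, consensus building and searches against BEExact or SILVA.
- Drop cloning. Restreak mixed cultures and batch the failures, using enzymatic or bead lysis for stubborn Gram positives.

Pilot it this winter on a plate of isolates you've already sequenced. Check that Bifidobacterium amplifies, since standard 27F matches it poorly and a degenerate version helps.

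If you have cheap MALDI-TOF access, grouping isolates by spectrum and sequencing two or three per group is a good alternative, though you'll need your own bee references. To stay with Sanger, group by colony PCR restriction pattern and send representatives for one read, accepting that close relatives will be lumped together.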